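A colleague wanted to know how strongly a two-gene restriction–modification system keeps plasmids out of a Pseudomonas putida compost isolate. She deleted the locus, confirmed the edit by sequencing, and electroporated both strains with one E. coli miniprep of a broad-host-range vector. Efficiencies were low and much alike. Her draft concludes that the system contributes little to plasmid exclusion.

That conclusion is premature. Without the methyltransferase, a previously repressed nuclease might destroy the methylated miniprep, substituting for the deleted defence. This is a possibility of unknown frequency.

She should inactivate the endonuclease alone and report its efficiency divided by the wild type's, using unprotected plasmid. She should also transform her existing mutant with plasmid recovered from itself, the wild type and E. coli. If its own works best, and restoring the methyltransferase improves only the methylated preparations over an empty-vector control, a second barrier is likely.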